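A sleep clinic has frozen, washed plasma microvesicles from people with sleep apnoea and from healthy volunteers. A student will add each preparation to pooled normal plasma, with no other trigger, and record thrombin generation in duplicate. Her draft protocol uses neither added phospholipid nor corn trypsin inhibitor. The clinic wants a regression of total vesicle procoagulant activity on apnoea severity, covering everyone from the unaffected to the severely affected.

**1. What must change before the regression can be trusted?**

She must block the pool's tissue factor pathway inhibitor (TFPI). Her two omissions are right, but TFPI still damps weak vesicles, giving late, poorly repeatable curves that may not finish. Incubate thawed plasma, including that for calibrators, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Start at 100 µg/mL and titrate against weak samples and blanks.

**2. Why not analyse whatever exceeds the blank, or drop unfinished curves?**

An unfinished curve gives no endogenous thrombin potential, and its peak is overestimated because the alpha-2-macroglobulin correction is missing. Keeping it inflates the low end of the regression, while dropping it removes that end.

**3. How does she keep the background quiet?**

She collects the pool in low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, discarding the first tube. Evidence on tubes is limited, so she confirms that treated blanks stay flat for 90 minutes and healthy-volunteer curves finish. She can then regress peak thrombin on severity.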